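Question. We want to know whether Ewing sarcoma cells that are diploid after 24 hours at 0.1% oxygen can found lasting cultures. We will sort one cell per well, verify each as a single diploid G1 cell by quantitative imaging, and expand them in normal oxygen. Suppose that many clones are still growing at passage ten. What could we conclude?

Model answer. Overgrowth by contaminating tetraploids is the obvious concern, but each well begins with one verified diploid.

The design does follow cells long after a stress, and removing a stimulus need not remove its effects. Retinal neurons returned to darkness, for instance, can respond differently than before, probably because intervening light has altered their circuit. Here, descendants of exposed diploids may develop tetraploid-sized nuclei over six to ten passages, possibly through failed cytokinesis, unlike never-hypoxic diploids.

That misleads when the descendants are assumed to remain normal, which is why size comparisons need an unexposed, passage-matched reference and fresh ploidy checks. This question, however, concerns only the founder's ploidy and whether its lineage continues. A clone with enlarged nuclei still descends from a diploid cell. Count the growing clones as planned, and conclude that some cells diploid after hypoxia can found cultures lasting at least ten passages.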